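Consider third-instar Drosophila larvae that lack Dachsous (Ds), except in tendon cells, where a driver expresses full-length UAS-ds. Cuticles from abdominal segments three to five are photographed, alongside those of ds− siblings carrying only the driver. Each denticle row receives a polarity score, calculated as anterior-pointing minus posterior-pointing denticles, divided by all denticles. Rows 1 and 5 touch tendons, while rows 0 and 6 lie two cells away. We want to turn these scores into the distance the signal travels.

A row's score combines its mutant baseline B, nonspecific transgene effects N, and signalling S. Subtracting the siblings removes B but leaves N + S, so distant rows can shift even when S is zero.

Now drive the same construct in larvae lacking Fat, the binding partner of Ds. They score B′ + N. Their baseline differs, so measure B′ in driver-only ft− larvae. Assuming N is similar in both mutants:

S = (ds− with construct − ds− baseline) − (ft− with construct − ft− baseline).

The range extends only through consecutive rows where S points toward the tendon and its confidence interval across larvae excludes zero.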